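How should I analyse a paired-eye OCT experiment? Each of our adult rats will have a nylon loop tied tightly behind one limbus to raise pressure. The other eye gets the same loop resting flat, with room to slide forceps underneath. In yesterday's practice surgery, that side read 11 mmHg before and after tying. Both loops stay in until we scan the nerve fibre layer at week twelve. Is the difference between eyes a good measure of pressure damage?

That subtraction could underestimate the damage, because your control eye may become hypertensive too. Even in adults, a flat loop that admits forceps can roughly double pressure within three to five weeks.

Tie the control side very loosely, so that you still see gaps between thread and conjunctiva after the last throw. Measure awake pressures weekly at the same hour, and decide now what qualifies as a control, such as at least 80% of readings below 20 mmHg. Report failures. No gap size is established, so pilot yours for at least five weeks.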